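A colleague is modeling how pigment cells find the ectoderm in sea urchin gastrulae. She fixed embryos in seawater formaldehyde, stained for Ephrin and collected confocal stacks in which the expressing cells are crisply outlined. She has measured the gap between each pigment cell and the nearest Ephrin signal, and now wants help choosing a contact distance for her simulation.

Those gaps need remeasuring first. Most Ephrin signal lies on cytonemes, thin basal projections reaching up to 15 µm into the blastocoel. Seawater formaldehyde loses them while leaving convincing ectodermal staining, so cells that were touching ligand can appear out of range. Ordinary buffered formaldehyde and methanol lose them too.

She should drain the seawater from live embryos and fix for 20 minutes in formaldehyde made up in PEM, a cytoskeleton-stabilizing buffer of PIPES, EGTA and magnesium. Once phalloidin confirms that the projections survived, she can measure to the nearest Ephrin-positive thread.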